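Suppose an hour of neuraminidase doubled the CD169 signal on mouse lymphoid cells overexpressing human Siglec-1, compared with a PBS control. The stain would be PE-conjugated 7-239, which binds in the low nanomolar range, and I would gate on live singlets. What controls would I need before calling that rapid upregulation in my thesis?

Most people would first add an isotype control and more replicates. Neither addresses the real difficulty, which is that sialic acids on these cells impede specific binding of 7-239, nanomolar though it is. Removing them gives a reproducible increase without requiring more receptor.

The control you need is clone 7D2. Split both the enzyme and PBS samples, and stain with one clone per tube for 30 minutes at 4 °C. Verify digestion by a drop in MAL-II lectin binding, then work out each clone's fold change after background subtraction.

On this line 7D2 edges up only a little, which might mean slightly more protein or just easier binding. Added protein would lift both stains, so it cannot explain the excess with 7-239.

I would change my mind about substantial upregulation if 7D2 also came close to doubling and surface biotinylation followed by immunoblotting showed more CD169. Short of that, describe your supposed doubling as increased 7-239 binding, and base your estimate of abundance on 7D2.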